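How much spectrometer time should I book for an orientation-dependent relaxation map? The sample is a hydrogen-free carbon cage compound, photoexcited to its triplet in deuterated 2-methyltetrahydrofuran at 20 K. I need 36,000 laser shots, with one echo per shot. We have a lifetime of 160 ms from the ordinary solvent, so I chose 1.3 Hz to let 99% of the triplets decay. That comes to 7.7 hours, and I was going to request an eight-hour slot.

Request about 11 hours of acquisition, plus time for cooling and a lifetime measurement. Your estimate assumes that 160 ms still applies in the deuterated glass. With a total decay rate near 6 s⁻¹, losing roughly 1 s⁻¹ of solvent-assisted decay matters, even for a cage with no hydrogens.

Budget for a lifetime 1.3 to 1.4 times as long, or up to 224 ms. Your 99% criterion requires f ≤ 1/(τ ln 100), so use 0.95 Hz, at which 36,000 shots take 10.5 hours. The multiplier is only a rough guide with little evidence behind it, so check it before the booking if you can.

To do so, flash at 0.5 Hz and scan the echo delay after the flash out to 1.2 s or more. Fit the early polarization loss separately, and take τ from the absorptive tail if thermalization is much faster. Recalculate f, and verify that halving it preserves τ and the echo per shot. The acquisition then needs 36,000/f seconds.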